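Dear student,

Swapping domains in the fly receptor Robo3 is supposed to show what happens when it cannot be cleaved. The swap actually leaves cleavage intact in cultured cells and disrupts binding to a helper protein, so any weakened signal could be given the wrong explanation.

Yeast researchers remove the adhesin Flo11 to study colony smoothness, but also shift many genes that smoothness alone doesn't affect, perhaps through feedback. Both tools reach beyond their purpose, which brings me to your schedule.

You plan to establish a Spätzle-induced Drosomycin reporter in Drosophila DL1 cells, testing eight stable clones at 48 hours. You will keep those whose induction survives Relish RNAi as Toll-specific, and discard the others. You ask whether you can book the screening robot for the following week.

Your date rests on a selection step having only its advertised effect, yet shared machinery can make two functions fail together. Relish RNAi is your swap or deletion, aimed at Imd but perhaps striking Toll output. You could discard every useful clone as Imd-driven.

In S2 cells, this response can require Relish together with Dorsal, although upstream Imd components are dispensable. Laboratories differ even there, so for DL1 it remains a suspicion. Reserve a calibration week to compare Relish, Dorsal, MyD88 and Imd knockdowns. Check that the Imd dsRNA suppresses Attacin A induction by heat-killed E. coli. Keep clones that need MyD88 but not Imd, whatever Relish does, and then book the robot.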